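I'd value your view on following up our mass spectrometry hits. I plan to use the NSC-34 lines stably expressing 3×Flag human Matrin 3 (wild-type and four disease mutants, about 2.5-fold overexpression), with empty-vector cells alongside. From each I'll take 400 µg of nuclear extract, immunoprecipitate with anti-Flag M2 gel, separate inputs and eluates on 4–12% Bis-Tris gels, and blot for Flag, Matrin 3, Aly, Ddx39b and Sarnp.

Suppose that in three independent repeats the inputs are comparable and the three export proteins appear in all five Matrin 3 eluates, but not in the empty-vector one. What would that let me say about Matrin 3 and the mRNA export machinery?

Let's imagine every blot looks right and our conclusion still proves wrong, then work backwards. Could the M2 antibody or gel have caught the export proteins by itself? The empty-vector extract meets the same resin with comparable amounts of those proteins, so binding strong enough to explain our bands should show there too. We can set that aside.

What that lane can't see is anything carried in by the bait. Matrin 3 binds RNA, and Aly, Ddx39b and Sarnp load onto nuclear transcripts, so they could come down on a shared RNA without touching Matrin 3. With no nuclease step, that could plausibly supply much of the signal. It would undermine a claim of direct binding, although sharing ribonucleoprotein particles is still an association.

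So we could say that tagged, modestly overexpressed Matrin 3 reproducibly co-purifies with these three TREX export components in NSC-34 nuclear extracts, confirming the mass spectrometry hits, and that none of the four mutations abolishes the association. We couldn't yet claim direct contact, equal binding strength or an effect on export. Splitting an extract with and without RNase A, and checking that digestion worked, would tell us whether RNA holds them together.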